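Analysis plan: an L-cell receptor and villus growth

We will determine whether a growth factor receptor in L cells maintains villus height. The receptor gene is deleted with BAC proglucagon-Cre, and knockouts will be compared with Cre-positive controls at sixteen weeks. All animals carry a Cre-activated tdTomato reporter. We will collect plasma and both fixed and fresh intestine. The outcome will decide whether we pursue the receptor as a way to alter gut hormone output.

Attribution to L cells will depend first on examining the villus cores. This driver also recombines there, in hormone-negative mesenchymal cells that emerge postnatally. Receptor loss in those cells might change villus structure directly, and an epithelial endocrine count would conceal that possibility.

We will map recombination in both genotypes at sixteen weeks. Neonatal tissue would miss the population, and controls alone would miss any expansion caused by deletion.

Sections will be stained for GLP-1, vimentin and α-smooth muscle actin, as either mesenchymal marker alone misses some cells. A panel of chromogranin A, HuC/D and CD45 would give them no identity.

The lamina propria and epithelium will both be primary compartments, tallied separately. Because labelling is clustered, we will survey many villi per region, including proximal duodenum, for spindle-shaped cells and lacteal-like strands. Classification will combine location, morphology and GLP-1 staining in confocal stacks, since a minority of L cells contain vimentin.

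Three quantities will be reported for each animal and region:

- Coverage equals tdTomato-positive GLP-1 cells divided by all GLP-1 cells.
- Specificity equals tdTomato-positive GLP-1 cells divided by all tdTomato-positive cells in both compartments.
- Core labelling equals villi with labelled cores divided by villi examined.

If cores are labelled, fresh tissue will be split into epithelial and stromal fractions, because whole-gut PCR merges the two. We will measure receptor expression in control fractions and recombination in knockout fractions. Should both compartments express the receptor, any change in villus height must be reproduced with an epithelium-restricted driver before we credit it to L cells.

The stromal share is not well established, and functional effects are known only for a tumour suppressor. Our decision on the receptor will therefore rest on these measurements in our own colony.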